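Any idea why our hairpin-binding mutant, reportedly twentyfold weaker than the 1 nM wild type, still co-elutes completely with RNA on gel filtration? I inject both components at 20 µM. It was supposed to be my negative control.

Your mutant is behaving as expected. Twentyfold weaker than 1 nM is still a Kd of 20 nM, and you are injecting at a thousand times that. For a one-to-one complex, about 97% is bound at injection, and roughly 90% remains bound at equilibrium after tenfold dilution on the column. Molecules that dissociate can also rebind as they travel, so co-elution is entirely consistent with the reported defect.

To see the difference, use an assay that works near the Kd. I'd run a gel shift or filter binding with 0.1 nM or less radiolabelled hairpin, titrating both proteins from about 0.03 to 300 nM. At 3 nM protein, expect around 75% of the RNA bound by wild type and 13% by the mutant. Anisotropy with 1 nM fluorescent RNA should also separate them, although you'll need a quadratic fit and may get only an upper limit for the wild-type Kd. Simply diluting the injection is unlikely to help, because you'll probably lose the UV signal first.

For a gel filtration negative control, try an RNA of similar size with the recognition site disrupted, or combine several interface mutations and confirm that the protein still folds. Use at least 150 mM salt to limit nonspecific binding, and run each component alone to confirm that the complex peak really is shifted.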